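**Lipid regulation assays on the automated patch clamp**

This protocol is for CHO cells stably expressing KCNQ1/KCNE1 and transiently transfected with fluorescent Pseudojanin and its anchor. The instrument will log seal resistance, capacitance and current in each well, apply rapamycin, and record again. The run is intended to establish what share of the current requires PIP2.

Most users would load the standard template, which rejects small currents and calculates percent inhibition. However, these constructs nearly eliminate KCNQ1/KCNE1 current before rapamycin arrives. The template would discard the most affected wells and overlook the earlier loss in the rest.

1. Switch off the minimum-current filter, because a nearly silent cell may be the result. Keep the seal criteria.
2. Run active enzyme plus anchor, dead enzyme plus anchor, and the parent channel line. Labs get differing results, so we need our own comparison.
3. Match DNA dose and expression time between enzyme groups, so that only catalytic activity differs.
4. Select transfected cells by fluorescence before loading, since the chip captures cells blindly.
5. Read drug-free currents two minutes after whole-cell access, so that dialysis time is equal.
6. Compare end-of-pulse and tail currents divided by capacitance, which corrects for cell size.
7. If densities agree, score rapamycin inhibition against time-matched dead-enzyme wells. If active wells start lower, report the deficit and apply percent inhibition only to the remaining current.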